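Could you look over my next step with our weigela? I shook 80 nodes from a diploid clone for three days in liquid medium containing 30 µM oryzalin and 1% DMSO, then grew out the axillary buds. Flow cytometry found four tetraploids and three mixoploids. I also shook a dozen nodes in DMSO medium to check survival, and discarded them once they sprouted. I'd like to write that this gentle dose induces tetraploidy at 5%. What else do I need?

Hold that claim. Shaking in solvent-containing medium can itself yield tetraploids and mixoploids, even from diploid axillary buds. The rate is poorly known but could explain your 5%, and checking survival cannot reveal it.

Repeat the treatment alongside 80 drug-free nodes, matching DMSO, shaking, duration and subculturing. Run one shoot per survivor from both groups through the cytometer. Subtract control tetraploid yield from treated yield, give a confidence interval, and apply Fisher's exact test. Credit oryzalin only for a clear excess. Meanwhile, write that tetraploids were recovered but oryzalin's contribution is unknown.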